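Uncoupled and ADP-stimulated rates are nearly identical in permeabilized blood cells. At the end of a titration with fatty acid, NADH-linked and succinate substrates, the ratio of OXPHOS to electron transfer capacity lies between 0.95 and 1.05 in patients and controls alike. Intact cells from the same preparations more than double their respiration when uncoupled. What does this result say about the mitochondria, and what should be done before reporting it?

Taken at face value, it says that the phosphorylation system can use essentially everything the respiratory chain delivers under these conditions. That is plausible in blood cells, more so in PBMCs than platelets, and does not mean the mitochondria are uncoupled or damaged. Nor does it conflict with the intact result, because routine respiration is set by ATP demand and can double on uncoupling, whereas saturating ADP has already used that reserve.

However, anything in the assay that caps electron transfer also pushes the ratio towards one, and could hide a group difference. The quickest check is to compare absolute uncoupled rates per cell, corrected for residual oxygen consumption. Permeabilized cells with full substrates should roughly match or exceed intact cells from the same preparation. If they fall clearly short, suspect the assay.

I would test the fatty acid first, since 0.5 mM octanoylcarnitine can lower flux when added to uncoupled PBMCs or platelets. Whether an earlier addition also lowers the maximum is less certain, so run three or four preparations with and without your fatty acid in parallel chambers. If omission raises uncoupled flux, take both rates for the ratio without it. Measure fat oxidation separately with ADP and 0.1 mM malate, titrating to the lowest saturating dose, starting near 25 µM for octanoylcarnitine. Next check digitonin, reducing it if cytochrome c adds more than about 15%. Then titrate the uncoupler in 0.25 µM steps to avoid missing a narrow peak. The true ratio cannot exceed one, so values of 1.05 reflect noise, drift or inhibition by the uncoupler or fatty acid. Make sure both rates were also taken with identical substrates present.

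If the ratio survives these checks, report no detectable excess electron transfer capacity in either group under this protocol. Give absolute fluxes, leak respiration as evidence of coupling, reagent concentrations and the confidence interval for the group difference, since equal ratios can conceal a proportional fall in both capacities. If the assay proves inhibitory, repeat what you can and base conclusions about maximal capacity on the intact cells. Avoid applying a correction factor, because patients and controls may differ in their sensitivity.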